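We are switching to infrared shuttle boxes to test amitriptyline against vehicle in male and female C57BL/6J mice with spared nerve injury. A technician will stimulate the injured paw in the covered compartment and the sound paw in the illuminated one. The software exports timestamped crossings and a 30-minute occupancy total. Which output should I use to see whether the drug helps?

Beam breaks mark each crossing, and summing the stays erases their timing. Vehicle males gradually favor the light more, yet females may not detectably do so, which could shrink a pooled drug effect.

Use the timestamps to plot percent light occupancy per five minutes, by sex. Calculate each mouse's last-minus-first difference. Whether either curve represents avoidance, exploration or habituation stays uncertain without unstimulated injured controls. Test amitriptyline against vehicle on those differences in any sex whose vehicle mean has a wholly positive confidence interval. Otherwise, report that sex's result as inconclusive.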